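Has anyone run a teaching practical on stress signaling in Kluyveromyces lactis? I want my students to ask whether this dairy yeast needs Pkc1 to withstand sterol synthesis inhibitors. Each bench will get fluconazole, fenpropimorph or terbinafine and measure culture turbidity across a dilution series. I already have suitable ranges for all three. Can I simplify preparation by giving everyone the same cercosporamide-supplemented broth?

Give the terbinafine bench staurosporine. In Candida albicans, cercosporamide enhances your other two drugs but can give a false negative with terbinafine, and it is reported to shield hypersensitive mutants from it. Your class could conclude that Pkc1 matters at only some steps of sterol synthesis when the difference really comes from the reagents.

The evidence is sparse even in Candida, so pilot every pairing in K. lactis. First dilute each inhibitor alone, using twofold steps over roughly 5 to 1,000 ng/mL for staurosporine. Select the strongest dose that retains about 90% of growth. Next, run each antifungal with and without it, starting with a 48-hour incubation at 30°C. Express blank-corrected OD600 as a fraction of the corresponding antifungal-free culture, and compare where growth first falls to 20% or less.

Reject any pairing in which the inhibitor improves growth at inhibitory drug levels or rescues a hypersensitive strain. If you want one inhibitor for the whole room, try staurosporine, and explain that its broad kinase activity means proof would require genetics.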